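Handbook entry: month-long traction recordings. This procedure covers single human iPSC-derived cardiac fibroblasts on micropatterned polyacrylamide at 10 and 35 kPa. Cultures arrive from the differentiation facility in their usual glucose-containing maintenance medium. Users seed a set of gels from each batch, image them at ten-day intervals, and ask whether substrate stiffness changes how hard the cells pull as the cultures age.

Use the usual medium. Continued glucose-free lactate feeding is intended for purified cardiomyocytes followed for weeks, which can weaken and die earlier after returning to glucose. These cultures are fibroblasts, among the cells that lactate selection is meant to deplete, so that reasoning does not apply.

1. Feed all gels on the normal schedule with the same supplement lots, because serum and growth factors affect contractility.
2. Seed sparsely and prepare separate gels for each date, because obtaining a reference image ends the culture.
3. Select islands holding exactly one cell, since division produces pairs whose forces are not comparable.
4. Image the beads, detach the cells, and image again. Fibroblasts pull continuously, so detachment supplies the relaxed reference.
5. Convert displacement to traction using each gel's modulus, since equal movement means greater stress on a stiffer gel.
6. Report forces and usable cell counts by batch, so that selective loss is visible.

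Experience with long-term media varies among labs. Confirm that a new line stays healthy for the whole month on both gels.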